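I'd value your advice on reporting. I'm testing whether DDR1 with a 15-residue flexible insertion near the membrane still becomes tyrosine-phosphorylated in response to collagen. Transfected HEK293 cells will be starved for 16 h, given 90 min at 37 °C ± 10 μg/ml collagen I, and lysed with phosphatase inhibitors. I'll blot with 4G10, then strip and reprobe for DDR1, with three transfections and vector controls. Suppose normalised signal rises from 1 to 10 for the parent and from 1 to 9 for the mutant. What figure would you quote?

The right figure depends first on what each 1 represents. If each construct is scaled to its own unstimulated value, similar fold changes could hide different absolute phosphorylation. A mutant with half the basal signal would, for example, reach only 45% of the parent's stimulated level. Your blots already contain the information to settle this, provided both constructs are on the same membrane and the basal bands are measurable. Even a twofold baseline difference would leave the conclusion that the mutant responds intact.

Because 4G10 detects phosphotyrosine on any protein, I also considered whether something else could be running with DDR1. It would have to supply most of a ninefold increase to mislead you. That is unlikely with overexpressed receptor, and your collagen-treated vector controls would expose it. The insertion adds only about 1–2 kDa, so transfer and reprobing should be comparable.

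Finally, 90 min at 10 μg/ml is a strong stimulus, and a somewhat slower or less sensitive mutant could catch up by then. That would matter for a claim of identical kinetics or potency, but you are asking whether phosphorylation still occurs, which this condition tests well.

I would quote a ninefold collagen-induced increase for the mutant, alongside tenfold for the parent. You could write: "The insertion mutant retained collagen-induced tyrosine phosphorylation, with phosphotyrosine normalised to total DDR1 rising ninefold, compared with tenfold for the parent (10 μg/ml collagen I, 90 min, three transfections)." Add the spread for each value. If you want a single relative figure, say about 90% of the parent's response, since the fold ratio is 90% and the baseline-subtracted ratio is 8/9, or 89%. I would not describe the remaining 10% as an impairment, because a difference that small is within ordinary blot variation.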